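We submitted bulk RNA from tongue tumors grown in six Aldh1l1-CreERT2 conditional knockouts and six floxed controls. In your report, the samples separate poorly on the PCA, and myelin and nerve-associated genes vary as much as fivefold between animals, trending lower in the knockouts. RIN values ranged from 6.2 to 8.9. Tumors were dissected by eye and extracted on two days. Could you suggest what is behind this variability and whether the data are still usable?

The likeliest cause is differing amounts of nerve captured during dissection. The data are probably usable for large effects, provided genotype isn't confounded with extraction day or RIN.

1. Dissection by eye takes variable amounts of normal tongue. Check whether Mpz, Mbp and Pmp22 track muscle genes such as Acta1 and Ckm. If so, include a tissue composition score in the model.
2. RNA quality and extraction day may add noise. Color the PCA by each and inspect gene body coverage. Include day as a covariate, and RIN if it tracks a leading component. Don't drop samples for RIN alone.
3. The lower trend could be real, because Aldh1l1-CreERT2 can recombine in Schwann cells. Test tongue nerve DNA for the deleted allele, and stain tumor sections for SOX10 and TUJ1 to compare Schwann cell numbers and nerve density.

Start with the first two, which need no new tissue. Run the model with and without the composition score, since adjusting could remove a true loss of nerves. Poor PCA separation alone doesn't mean failure, but treat the myelin trend as provisional until histology supports it.

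If genotype and day coincide, re-extract any remaining tissue in one batch. For future cohorts, dissect blind to genotype, guided by an adjacent H&E section.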